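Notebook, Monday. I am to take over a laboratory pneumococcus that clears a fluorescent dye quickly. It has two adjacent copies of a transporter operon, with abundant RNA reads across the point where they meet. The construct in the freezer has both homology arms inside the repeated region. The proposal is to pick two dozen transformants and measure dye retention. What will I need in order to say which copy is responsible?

I should map the insertion in every clone before interpreting any fluorescence. It is tempting to think that two dozen picks must cover both copies. Yet at pneumococcal patA they can all be first-copy insertions with the phenotype unchanged, and nobody knows why recovery is so lopsided. I can't assume my operon does the same, but finding out costs two or three PCRs per clone.

I'll set up several independent transformations. To try to favor single insertions, I'll make six serial 1:10 dilutions of donor DNA, transform 10 μl of each, and pick from the lowest concentration giving colonies. About a dozen clones will get copy-specific and junction PCRs, with the parent beside them. Double insertions and clones without the junction go out.

If a knockout is missing, I'll try an arm anchored in sequence unique to that position, knowing it may fail and won't help if the insertion is toxic. I'll compare the copies directly only if I obtain both knockouts. Otherwise, my claim will cover just the one I hit.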